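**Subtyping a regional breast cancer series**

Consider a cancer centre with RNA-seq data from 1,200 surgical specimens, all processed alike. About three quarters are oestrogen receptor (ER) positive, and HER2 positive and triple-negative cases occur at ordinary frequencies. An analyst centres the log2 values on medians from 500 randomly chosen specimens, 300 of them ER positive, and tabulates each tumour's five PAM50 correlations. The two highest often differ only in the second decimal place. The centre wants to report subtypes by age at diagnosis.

The narrow gaps between first and second place deserve attention. Medians from 500 specimens look precise, yet their small errors can close such gaps, and about one assignment in twenty will depend on the specimens chosen.

The remedy is an average of within-class averages. Sort the complete series by its initial assignments and obtain each gene's mean original log2 value per subtype. When Normal-like is too scarce to include, the new reference for each gene is:

(Luminal A mean + Luminal B mean + HER2-enriched mean + Basal-like mean) / 4.

Otherwise, add the Normal-like mean and divide by five. Deduct this from the original log2 values and select the best Spearman match once more. Using every specimen suppresses sampling noise, while equal weighting stops Luminal A from dominating. Typically, only about one assignment in a hundred remains variable.

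Good practice is to restart from about ten subsets, report pairwise agreement, and identify unstable or narrowly decided tumours. Stable assignments can still differ from published ones about a tenth of the time, since those depend on their own reference.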